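Precipitating culture medium is meant to collect the vesicles that cells release, so that their RNA can be read. In flavivirus-infected cultures it also collects virus particles, whose RNA passes for vesicle cargo.

Flow cytometry is used to count reporter delivery into an epithelial sheet. Stray cells lying on top get counted as members, and barrier tests miss them because the sheet beneath is sealed.

Both methods credit a compartment with whatever is collected alongside it.

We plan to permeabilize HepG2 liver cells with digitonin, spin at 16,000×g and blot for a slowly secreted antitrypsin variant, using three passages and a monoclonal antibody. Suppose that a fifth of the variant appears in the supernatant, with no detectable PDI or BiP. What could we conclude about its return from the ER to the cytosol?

Here too, location is inferred from joint recovery, which lets neighbours inflate the count.

| Role | Medium | Sheet | HepG2 extract |
|---|---|---|---|
| Target | Released vesicles | Integrated cells | Cytosol |
| Intruder | Virus | Overlying cells | Probably transport vesicles |

Like a barrier test, PDI and BiP show that the main structure is intact. In 293T cells, small vesicles stay in this supernatant even when both markers pellet, so suspect the same here. A fifth is only an upper bound on the free variant extracted.

Retitrate digitonin for HepG2, clear the supernatant at 100,000×g for 30 minutes, and check that the vesicle marker ERGIC-53 is gone. Treat both supernatants with trypsin, with and without Triton X-100. Free variant should disappear either way, and enclosed variant only with detergent.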